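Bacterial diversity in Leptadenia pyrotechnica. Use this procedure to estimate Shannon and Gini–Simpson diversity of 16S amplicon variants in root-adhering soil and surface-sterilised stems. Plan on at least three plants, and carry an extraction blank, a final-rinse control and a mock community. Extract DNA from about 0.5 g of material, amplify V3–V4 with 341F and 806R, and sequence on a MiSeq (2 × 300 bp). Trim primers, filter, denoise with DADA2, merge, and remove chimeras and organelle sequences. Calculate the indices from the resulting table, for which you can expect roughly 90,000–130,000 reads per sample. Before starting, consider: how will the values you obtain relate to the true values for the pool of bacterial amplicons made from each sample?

The values should closely match the true values for each amplicon pool, with at most a small downward bias in Shannon diversity and a negligible one in Gini–Simpson diversity.

Some rare variants will be missed, and depth will differ between samples, but both indices weight variants by abundance. The 90,000–130,000 reads are those left after organelle removal, so the stems are well sampled too. A variant making up just 0.01% of the pool should still yield about 9–13 reads. Gini–Simpson depends on squared proportions, so the rare tail contributes almost nothing, and its sampling bias is roughly one part in 100,000. Shannon is more sensitive, particularly in soil, but for 2,000 variants and 100,000 reads its sampling bias is roughly 0.01 natural-log units, on a value of perhaps 6. Losing the rarest variants during denoising adds a little to that, and the less than 1.5-fold range in depth will barely affect comparisons.

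Report both indices for each plant, stating the logarithm base, and compare soil with stems using plants as replicates.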